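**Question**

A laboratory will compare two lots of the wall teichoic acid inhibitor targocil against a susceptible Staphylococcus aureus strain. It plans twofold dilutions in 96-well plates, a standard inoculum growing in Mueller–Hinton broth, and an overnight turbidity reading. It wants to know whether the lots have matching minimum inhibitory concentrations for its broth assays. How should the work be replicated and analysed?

**Model answer**

Growth in laboratory medium is being used to judge an inhibitor, which can flatter a compound if the result is applied to hardier organisms in natural surroundings. In human serum, where S. aureus does not multiply, growth cannot report activity, and even 128 µg/ml targocil leaves D-alanylated teichoic acid elevated, unlike inhibitors of the first biosynthetic step.

These cells, though, are dividing in broth, and inhibition of that growth is exactly the quantity wanted. Standard microdilution is the proper method.

Test both lots side by side on three days with fresh inocula, including growth, solvent and sterility controls. Record the lowest concentration without visible growth, and take each lot's median. Accept the lots as matching if they agree within one twofold dilution.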